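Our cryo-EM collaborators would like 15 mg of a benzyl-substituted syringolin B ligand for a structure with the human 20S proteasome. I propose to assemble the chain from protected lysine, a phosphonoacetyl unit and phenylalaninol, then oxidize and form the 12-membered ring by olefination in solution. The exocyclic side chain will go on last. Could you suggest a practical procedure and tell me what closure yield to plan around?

Put a 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen before you attach the phosphonoacetyl unit. For your phenylalaninol-derived chain, that raises closure about fourfold, to around 80%. The site is decisive. If Dmb sits on the phenylalaninol nitrogen, beside the eventual aldehyde, the ring does not form and the aldehyde remains unreacted. You would discover that only after building the entire precursor.

The following procedure is serviceable, though not necessarily optimal.

1. Choose Cbz for the α-amine. Fmoc cyclizes almost as well, but Boc would cost you about half the yield.
2. Warm the protected lysine in methanol at 40 °C overnight with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1) and NaBH₃CN. Decide the reductant loading yourself and follow conversion by LC-MS.
3. React the ε-Dmb amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ (1) in aqueous dioxane.
4. Form the second amide from phenylalaninol (1.2 equivalents), PyAOP (1.2) and diisopropylethylamine (2.4) in dichloromethane. Leave this amide as NH.
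5. Give the alcohol 90 minutes with Dess-Martin periodinane (1.2 equivalents) in dichloromethane, followed by a thiosulfate/bicarbonate wash and drying.
6. Prepare Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF. Run in the unpurified aldehyde over 2 hours to a final concentration of about 5 mM, then stir overnight at ambient temperature.
7. Unmask both nitrogens with 9:1 TFA/thioanisole at 50 °C for 4 hours, and then add your exocyclic side chain.

Because Dmb leaves with Cbz, your collaborators will receive exactly the ligand they requested. Calculate backwards from 15 mg using about 80% for closure, allow for losses in the other steps, and begin with the reductive amination.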